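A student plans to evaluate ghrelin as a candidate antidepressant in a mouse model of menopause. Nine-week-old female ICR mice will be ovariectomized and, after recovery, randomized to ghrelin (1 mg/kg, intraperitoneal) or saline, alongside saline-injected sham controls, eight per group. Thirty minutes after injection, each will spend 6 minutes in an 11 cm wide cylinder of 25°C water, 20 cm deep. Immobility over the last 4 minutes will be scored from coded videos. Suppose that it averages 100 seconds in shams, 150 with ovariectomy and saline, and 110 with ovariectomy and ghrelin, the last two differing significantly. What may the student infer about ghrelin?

If ghrelin later proved to have no antidepressant-like action despite this result, the weak step would be the translation of movement into stress coping. Shams, saline injections and coded videos establish that the behaviour changed, but none shows why. A general stimulant also reduces immobility, and ghrelin can influence arousal, dopamine signalling and food seeking.

To explain the whole result, that effect would have to raise active time from 90 to 130 seconds of the 240 scored, an increase of about 45%. Ghrelin is not a strong psychostimulant, however. Its motor effects after peripheral injection tend to be modest and dependent on context, with feeding the dominant acute response. Some contribution is plausible at this substantial dose, but stimulation large enough to supply all 40 seconds is the less likely explanation. Sedation would work against the observed difference. The return to roughly sham values does not settle the matter, since a stimulant could land there by coincidence.

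The model could also mislead if ovariectomy increased floating through weight gain or reduced activity. That would affect the meaning of the 50-second gap from shams, but would not explain the drug effect, because both randomized groups were ovariectomized and a single injection cannot appreciably change body composition in 30 minutes.

The student may infer that acute ghrelin reduces immobility in ovariectomized mice, offsetting about 80% of the increase associated with ovariectomy. This is reasonably described as an antidepressant-like effect in the forced swim test. An open-field measurement at the same dose and interval should accompany any claim of behavioural specificity, and would probably show too little stimulation to account for it. The result justifies follow-up with repeated dosing and a less movement-dependent measure, but does not establish efficacy in menopausal depression or, without ghrelin-treated shams, an action specific to ovarian hormone loss.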